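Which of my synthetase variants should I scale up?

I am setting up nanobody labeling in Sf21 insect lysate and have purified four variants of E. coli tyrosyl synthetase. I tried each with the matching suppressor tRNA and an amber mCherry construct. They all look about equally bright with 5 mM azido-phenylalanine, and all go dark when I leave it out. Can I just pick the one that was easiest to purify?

Leaving out the amino acid is the standard check, but it shuts down every route that uses that amino acid, including any belonging to the lysate. Four inactive variants could give your pattern.

In tobacco BY-2 lysate, this azide and tRNA yield reporter with no engineered enzyme, apparently through native synthetases. The evidence is slim and may not extend to insects, so test your own lysate.

Repeat the plate with extra wells that keep the azide and tRNA but receive storage buffer in place of enzyme. Include mCherry without the amber codon, and subtract a no-template blank throughout. Score each variant as (variant − buffer control)/amber-free mCherry. Only a reproducibly positive score shows that it works.

If everything, buffer included, is nearly as bright as the amber-free reference, there is no room to see a difference. Reduce the azide or tRNA and titrate each variant upward from zero. You can also try O-propargyl-tyrosine, if your variants accept it, with its own omission controls. Choose on convenience only among variants that beat buffer.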